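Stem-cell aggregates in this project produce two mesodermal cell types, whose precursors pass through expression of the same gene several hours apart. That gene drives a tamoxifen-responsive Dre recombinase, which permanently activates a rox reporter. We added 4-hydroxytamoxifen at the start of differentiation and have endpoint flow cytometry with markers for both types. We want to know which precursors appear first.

We will delay drug addition in steps across parallel cultures and calculate the reporter-positive fraction of each cell type. The type that loses label first will be called earlier. Ranking types after one early pulse could reverse the order, because recombinase activity lingers and later precursors may express the driver more strongly. We will check for that rise by staining both stages together for the recombinase. Pulsing before the gene turns on may merely give sparse label, so exclusive marking of the early type will require a driver that the later type lacks.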